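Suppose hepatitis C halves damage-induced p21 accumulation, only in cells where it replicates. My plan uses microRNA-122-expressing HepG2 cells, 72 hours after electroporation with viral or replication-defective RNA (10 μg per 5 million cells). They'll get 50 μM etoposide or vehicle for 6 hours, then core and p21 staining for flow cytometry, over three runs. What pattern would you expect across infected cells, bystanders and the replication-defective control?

The obvious expectation is that only the core-positive cells show a blunted response. HepG2 cells have wild-type p53, so six hours of etoposide should raise p21 clearly, and bystanders should respond like the replication-defective control.

That could blur if core staining didn't really mark replication. The defective RNA can be translated too, so could core made from the input RNA put non-replicating cells in the positive gate? It would have to persist for three days. But input RNA decays over hours, and the small early pulse of core is degraded and diluted by division, while replicating cells keep making more. By 72 hours the leftover signal should be near background, and your defective control lets you set the gate above it. A few weakly replicating cells might fall among the bystanders, but should barely move their median.

So the straightforward pattern holds. After subtracting each population's vehicle signal, expect the p21 rise in core-positive cells to be about half that in bystanders, with bystanders and the replication-defective control showing similar, full responses.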